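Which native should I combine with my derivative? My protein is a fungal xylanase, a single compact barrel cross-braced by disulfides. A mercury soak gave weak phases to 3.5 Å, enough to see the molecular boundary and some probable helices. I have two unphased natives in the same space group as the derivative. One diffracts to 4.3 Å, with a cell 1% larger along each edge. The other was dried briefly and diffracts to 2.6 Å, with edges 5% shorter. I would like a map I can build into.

Most people would try cross-crystal averaging with the 2.6 Å set, and you should. That choice can fail for multidomain proteins, where shrinkage may accompany hinge motions that one operator cannot describe. They are better averaged with a close cell first. Your single braced barrel should move as one body, so the larger cell difference is useful independent information. Mask the barrel, locate it in the smaller cell using its density, refine the operator, then average and extend the phases gradually. Check that the density correlation and map connectivity improve.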